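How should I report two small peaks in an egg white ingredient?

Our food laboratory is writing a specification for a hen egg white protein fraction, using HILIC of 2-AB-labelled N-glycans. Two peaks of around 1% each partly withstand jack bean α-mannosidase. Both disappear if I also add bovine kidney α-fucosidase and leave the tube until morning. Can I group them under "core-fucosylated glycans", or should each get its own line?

Peaks usually withstand mannosidase because another sugar, often GlcNAc, covers a mannose arm. Core fucose does not block that trimming. Your second enzyme, however, can include β-N-acetylglucosaminidase at up to about 0.2%, which may remove the cover by morning. Mannosidase then erases the peak even if it never contained fucose, so neither peak belongs under that heading yet.

Treat one fresh portion with glucosaminidase only and run it next to undigested material. Earlier elution, by roughly half a glucose unit or slightly more, supports terminal GlcNAc. Next, have both peaks measured by mass spectrometry. Call them fucosylated only if their compositions require the 146.06 Da fucose residue; an additional GlcNAc accounts for 203.08 Da.

The impurity is a likely cause, though not a demonstrated one. You can check your bottle on a fucose-free standard with terminal GlcNAc, keeping amounts and timing unchanged, and switch to recombinant fucosidase if the standard loses GlcNAc. Base your specification on undigested areas, because mannosidase alone can remove much of such a peak.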